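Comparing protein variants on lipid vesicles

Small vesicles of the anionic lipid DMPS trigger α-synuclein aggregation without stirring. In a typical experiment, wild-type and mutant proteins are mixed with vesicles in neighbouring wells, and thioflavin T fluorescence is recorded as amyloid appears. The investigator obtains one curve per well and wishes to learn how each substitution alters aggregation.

Duration largely decides the answer. Wild type plateaus within about a day, but mutants that idle or pause for 200–300 h may eventually give fifty times its signal, inverting an early comparison. Measure for 400 h or longer, and provide for 600 h. Set the sensitivity so that wild type fills less than a hundredth of the scale, or late growth may be clipped. Because steady fluorescence can conceal structural change, obtain a starting circular dichroism spectrum, followed by spectra and electron micrographs every 200 h. Even 600 h does not guarantee completion.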